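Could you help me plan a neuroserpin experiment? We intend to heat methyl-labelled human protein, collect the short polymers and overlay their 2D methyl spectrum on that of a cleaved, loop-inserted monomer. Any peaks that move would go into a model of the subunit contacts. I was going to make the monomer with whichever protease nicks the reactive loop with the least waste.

Choose the protease by the bond it cuts, and aim for P1–P1′. In α-1-antitrypsin, the economical enzyme, Glu-C, cuts at P5–P4 and gives a monomer that differs from heat-induced polymer by up to a few tenths of a ppm near the base of sheet A. Those differences resemble contacts, yet they all but vanish when the monomer is cut at P1–P1′ with chymotrypsin. That benefit is unproven in neuroserpin, so use it as your starting point and check it.

1. Pick an enzyme suited to your loop. Neuroserpin has arginine at P1, so try one with trypsin-like specificity.
2. Digest more protein than the spectrum needs, since some may be trapped as covalent complex.
3. Quench, purify the free cleaved monomer and confirm the cut by mass spectrometry.
4. Record monomer and polymer in one buffer at one temperature, and inspect the overlay, especially where the inserted strand ends.

Build your model against the verified P1–P1′ product, and include shifts near that strand end as contacts only when independent evidence supports them.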